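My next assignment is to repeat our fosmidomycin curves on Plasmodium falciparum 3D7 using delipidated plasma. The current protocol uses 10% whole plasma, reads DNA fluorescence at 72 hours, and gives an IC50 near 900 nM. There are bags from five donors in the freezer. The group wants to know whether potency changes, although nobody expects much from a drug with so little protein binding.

Binding is only one way plasma could matter. Drug-treated parasites can keep prenylating proteins with borrowed prenols, probably geranylgeraniol, and 10% plasma is enough to help. I should plan for roughly 300 nM after delipidation. That estimate has narrow support, so I'll pilot doubling concentrations from about 19 to 4,800 nM and check the plateaus.

Each bag gets split into whole and extracted portions. After dialyzing away solvent, I'll give the extracted medium 30 µM each of palmitate and oleate, plus 6 µM cholesterol. Healthy growth there won't mean that protection is restored. I'll plate the pairs together and average their log whole-to-delipidated IC50 ratios.

An arm with 5 µM geranylgeraniol will check salvage and needs much higher drug doses. A prenol kinase knockout, if available, needs much lower ones. It should show no rescue and barely respond to extraction, so a matching shift would make me check for solvent.

I expect that knockout to stay more sensitive even after delipidation. Neither this medium nor lipid-rich albumin eliminates salvage.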